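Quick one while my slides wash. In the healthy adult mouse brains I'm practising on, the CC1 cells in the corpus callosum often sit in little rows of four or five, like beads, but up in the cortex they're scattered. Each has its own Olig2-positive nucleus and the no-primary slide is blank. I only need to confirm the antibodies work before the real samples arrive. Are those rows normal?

Yes, those rows are completely normal. They're interfascicular oligodendrocytes, which line up between the parallel axon bundles of white matter tracts. Cortical axons run in many directions, so the oligodendrocytes there are sparser and scattered. With that pattern, an Olig2-positive nucleus in each cell and a blank no-primary slide, you can be happy that both antibodies work. You'll also see Olig2-positive nuclei without CC1, which are mostly precursors.

Note your dilutions, lots and imaging settings, and keep a few spare sections as a positive control to run alongside the real samples.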